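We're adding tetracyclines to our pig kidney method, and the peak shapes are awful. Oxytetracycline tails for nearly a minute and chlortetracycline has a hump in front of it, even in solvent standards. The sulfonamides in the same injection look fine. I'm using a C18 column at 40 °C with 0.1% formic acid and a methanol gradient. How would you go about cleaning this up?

You probably have two problems. Oxytetracycline tails because it binds trace metals and silanols, while the chlortetracycline hump is most likely its 4-epimer and keto-enol forms. I'd work in this order:

1. Inject a fresh standard in about 10% methanol in aqueous acid. If the hump shrinks, blame ageing or the diluent. Keep stocks frozen in methanol and vials cold and dark.
2. Add oxalic acid to the aqueous phase to mask metals, about 10 mM for UV or 0.5 to 1 mM for MS. It deposits in the source, so divert unneeded flow and expect more cleaning. Sharper oxytetracycline confirms metal binding.
3. Compare 25 and 30 °C with your 40 °C, since heat affects interconversion on the column, and try acetonitrile, which often sharpens these peaks. Recheck the sulfonamide windows afterwards.
4. Inject 4-epichlortetracycline. A matching distinct peak identifies the epimer, whereas a bridge into the main peak suggests interconversion.
5. If tailing persists, or you'd rather avoid oxalate, use a new, well end-capped C18 in inert hardware.

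Don't try to eliminate the epimer entirely, as EU and UK limits cover parent plus 4-epimer, so you need to measure both. When you move on to kidney, extract with EDTA-McIlvaine buffer at pH 4, or metal binding will cost you recovery too.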